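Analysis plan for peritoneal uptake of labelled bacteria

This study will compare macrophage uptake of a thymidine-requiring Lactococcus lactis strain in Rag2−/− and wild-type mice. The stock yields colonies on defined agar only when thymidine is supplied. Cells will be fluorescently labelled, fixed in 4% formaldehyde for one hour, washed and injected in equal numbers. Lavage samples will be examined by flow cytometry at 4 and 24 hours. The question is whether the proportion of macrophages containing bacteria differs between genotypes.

Formaldehyde fixation kills the inoculum before it reaches either host. A viable auxotroph might multiply on nutrients in an immunodeficient mouse, which would warrant comparing its minimum requirement with that of a tolerated strain. Fixed cells cannot use host thymidine, so we will treat input as equal and make no adjustment for growth. We will gate live macrophages, set fluorescence thresholds using uninjected controls, and exclude surface-bound signal. With each mouse as the experimental unit, we will report the genotype difference in percentage positive, with its 95% confidence interval, at each time.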